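Denaturing purification aims to recover a protein conveniently by unfolding it. This seems harmless for an apparently shapeless fragment, yet one with two binding motifs can emerge with its weaker motif largely disengaged. Some local structure possibly held the motifs together and fails to re-form.

Two-hybrid assays detect protein pairs inside yeast nuclei, which tempts people to cut away membrane anchors. Real partners can then score as negative, possibly because the anchors lined them up. Each shortcut discards context that the interaction used.

**Exercise**

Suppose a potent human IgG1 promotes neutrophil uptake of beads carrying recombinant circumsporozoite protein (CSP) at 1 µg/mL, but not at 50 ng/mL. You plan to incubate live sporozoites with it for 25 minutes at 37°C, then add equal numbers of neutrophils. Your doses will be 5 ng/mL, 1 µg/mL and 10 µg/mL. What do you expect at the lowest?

**Solution**

The threshold comes from a simplified target, and stripping away context tends to weaken interactions. Like the unfolded fragment and the anchorless protein, coupled CSP may have lost a helpful arrangement. Treating the lowest dose as inactive would probably be wrong.

Analogy suggests only the direction. It is a particular finding, on limited evidence, that such antibodies can give robust sporozoite uptake at 5 ng/mL, some 200-fold below a clearly active bead dose. Expect uptake, therefore, and redesign the series around that dose. Use six fivefold steps from 125 to 0.04 ng/mL, with antibody-free wells to define background.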